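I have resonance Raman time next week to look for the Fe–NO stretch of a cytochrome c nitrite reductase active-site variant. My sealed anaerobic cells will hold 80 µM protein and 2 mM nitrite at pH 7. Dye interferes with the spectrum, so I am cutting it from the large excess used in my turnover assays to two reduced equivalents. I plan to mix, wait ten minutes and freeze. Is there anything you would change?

Yes, supply extra NO. Variants can leak it, and with so little dye to rebuild the nitrosyl, you could forfeit half or more. Free NO forces that equilibrium back toward the bound state.

Reduce for 30 minutes, add 30 equivalents of diethylamine NONOate (2.4 mM) from anaerobic alkaline stock, and leave the cell sealed for an hour before freezing. Accumulation is slow, apparently being paced by proximal ligand loss. These conditions are not optimized, so confirm that the heme absorbance has plateaued and compare band positions with a donor-free cell.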